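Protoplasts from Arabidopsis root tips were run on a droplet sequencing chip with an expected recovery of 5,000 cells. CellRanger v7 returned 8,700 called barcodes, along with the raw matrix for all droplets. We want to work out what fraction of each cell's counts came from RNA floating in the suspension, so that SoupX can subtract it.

Suppose a cluster has N UMIs, of which a fraction r is ambient. Markers it never expresses, forming a share s of ambient RNA, contribute m = rNs counts. Thus r = m/(Ns). Empty droplets give m ≈ Ns, so r ≈ 1, and calling them cells can inflate the overall estimate severalfold.

The surplus therefore needs checking first. If the log-UMI histogram shows a separate low peak, rerun with `--force-cells=6000`, raising this if that peak vanishes. Remove barcodes below this library's trough unless they have distinctive markers, then recluster and estimate r.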